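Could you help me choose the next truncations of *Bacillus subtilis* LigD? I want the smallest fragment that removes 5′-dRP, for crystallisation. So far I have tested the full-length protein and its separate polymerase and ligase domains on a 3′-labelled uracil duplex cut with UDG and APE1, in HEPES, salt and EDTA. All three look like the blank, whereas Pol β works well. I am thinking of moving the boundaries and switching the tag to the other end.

The usual assay omits metal and nucleotide because lyase chemistry needs neither, but that leaves the one-nucleotide UDG/APE1 gap open. Unlike Pol β, this LigD gives detectable release only after filling, so your blanks cannot guide construct design.

Retest the existing proteins on a pre-filled nick. Manganese and the templated nucleotide should rescue full-length LigD, but a fragment lacking the polymerase cannot fill the gap, which would distort your map.

Anneal two abutting strands that leave no template base unpaired. The downstream one should carry a 3′ label and a surplus, unpaired, 5′-phosphorylated deoxyuridine, which UDG alone turns into dRP. Incubate 0.5–1 nM radiolabelled DNA with 60 nM protein for 30 minutes at 30°C, without nucleotides, with and without 0.6 mM MnCl₂. Reduce on ice with 100 mM fresh NaBH₄ and separate by 20% urea-PAGE.

Score 5′-phosphate, adenylated and sealed strands together as a fraction of those products plus remaining dRP, correcting against blanks. Trim whichever fragment is active, once its borohydride-trapped adduct shifts upon tag removal.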